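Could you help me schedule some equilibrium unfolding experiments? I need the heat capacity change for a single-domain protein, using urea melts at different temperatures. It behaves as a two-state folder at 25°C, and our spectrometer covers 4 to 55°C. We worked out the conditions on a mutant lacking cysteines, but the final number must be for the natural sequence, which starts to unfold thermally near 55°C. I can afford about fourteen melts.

Build the schedule so that the warmer data can give ΔCp by themselves and test the colder data. Apparent two-state ΔG can level off in the cold, and fitting that stretch underestimates ΔCp. Using only the two extremes and the middle would conceal this, because three parameters can match any three temperatures.

1. Use the natural sequence throughout. Wild-type E. coli RNase H shows such a plateau below 15°C despite reducing agent, while its cysteine-free variant behaves normally. The evidence comes from that one protein, so neither the threshold, the direction nor the role of cysteine need carry over.

2. Collect duplicates at 5, 10, 17, 25, 33, 41 and 48°C, confirming solubility and a usable native baseline.

3. Incubate cold samples overnight or longer. Should warm ones aggregate, shorten their incubation and verify that midpoints at two times match within about 0.1 M.

4. Fit the upper five temperatures to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are absolute, Ts is where stability peaks, and ΔHs is the enthalpy of unfolding there.

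5. Extend that curve to 5 and 10°C and compare it with your measurements. This is the step that matters most. Leave out any cold range that departs systematically by more than replicate scatter and prediction uncertainty allow. With a plateau, ΔCp will increase and then stabilize as you drop successive cold temperatures. Retain cold points that follow the curve, as they greatly improve precision.

6. Include the thermal midpoint as ΔG = 0 only if heating is reversible, with perhaps 80% or more of the CD signal regained after cooling.

7. Bootstrap within each temperature for an interval. Since this misses model bias, also show residuals, excluded points and ΔCp at each cutoff.

If you find a plateau, do not interpret it as extra true stability.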